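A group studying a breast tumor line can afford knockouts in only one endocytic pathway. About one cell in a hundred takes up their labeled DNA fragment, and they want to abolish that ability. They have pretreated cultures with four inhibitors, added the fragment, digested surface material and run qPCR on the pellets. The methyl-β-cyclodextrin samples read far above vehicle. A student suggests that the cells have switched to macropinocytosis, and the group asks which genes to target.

**1. Does the increase justify targeting macropinocytosis genes?**

No. It probably reflects membrane damage, which leaves the pathway untested. A drug can block uptake only in the rare competent cells, but it can let DNA leak into any cell, and surface digestion does not reliably remove that signal. The treated-to-control ratio is roughly

R ≈ r + kd/f,

where r is the share of genuine uptake remaining, f the competent fraction, d the newly leaky fraction, and k the DNA per leaky cell relative to a competent one. With f = 0.01 and k = 1, leakage in just 1% of cells conceals a complete block. Even the drugs that appear inactive could therefore be hitting the right pathway.

**2. What must be done before choosing genes?**

Confirm f with fluorescent DNA after protease stripping, using confocal microscopy to verify that the label is inside. Titrate several drugs per pathway in this line, including nystatin and cytochalasin D. Suspect damage wherever the DNA-positive fraction grows or cells fluoresce in unrelated channels.

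Include an impermeant dye during DNA exposure to estimate d, and estimate k from probe brightness. Above all, choose doses at which kd/f is well below the decrease being sought. Repeat the assay at those doses, digest with DNase and then proteinase K, and quantify the fragment against a genomic reference. If leakage persists, sort intact cells first or replace the drug. Compare the qPCR with cell counts, since binding and entry can change separately.

**3. What evidence would justify ordering the knockouts?**

Independent inhibitors of one route should reproducibly lower internalized DNA under those conditions. Doses borrowed from another line will not do, because the damaging drugs differ between cell types. The formula, dye check and sorting are reasoned but untested safeguards, so the group should check whether removing dye-positive cells also removes the excess signal.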